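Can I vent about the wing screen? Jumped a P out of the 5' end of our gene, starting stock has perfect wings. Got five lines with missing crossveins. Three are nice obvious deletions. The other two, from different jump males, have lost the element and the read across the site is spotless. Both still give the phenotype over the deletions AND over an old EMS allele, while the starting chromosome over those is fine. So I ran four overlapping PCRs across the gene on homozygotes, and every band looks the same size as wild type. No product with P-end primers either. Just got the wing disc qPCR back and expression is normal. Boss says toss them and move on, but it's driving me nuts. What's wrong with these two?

That would drive me nuts too. My bet is a tiny lesion beyond your read. An excision line can have a spotless site yet carry an indel of a few bases 1 to 2 kb away, perhaps from break repair or a local hop, though how often is unknown. That can leave both band sizes and qPCR normal, and failure over the EMS allele points squarely at your gene.

The other good candidate, especially with two independent males, is an allele that was already around. Either it's segregating at low frequency in the starting stock, or you recovered a homolog from another stock in the scheme, which would also explain the spotless site.

Sequence those four PCR products completely, from both lines and the starting stock, using internal Sanger primers or nanopore. Since your P sat at the 5' end, add amplicons covering the promoter and at least 2 kb upstream of the site. Keep any change absent from the starting stock as a candidate, even in non-coding sequence, and confirm it with a fresh PCR. Different lesions suggest separate hit-and-run events. The same lesion suggests a preexisting allele, and the surrounding SNPs, compared with your transposase and balancer stocks, should show where it came from.

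If all that is clean, sequence farther out and run RT-PCR across the whole transcript, since one qPCR amplicon can miss bad splicing. After that, check expression in pupal wings at about 20 to 30 hours, when crossveins are forming, because a regulatory defect could spare larval discs.

I'd move ahead with the deletions but keep these two until the reads are back. They could be useful alleles.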